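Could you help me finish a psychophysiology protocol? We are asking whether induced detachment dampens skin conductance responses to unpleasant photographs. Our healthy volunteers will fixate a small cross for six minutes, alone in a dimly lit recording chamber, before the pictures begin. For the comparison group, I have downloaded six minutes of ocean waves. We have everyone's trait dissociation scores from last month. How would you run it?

First, replace the waves with an unemotional article, say on pottery, read for six minutes in the same chamber and lighting. Just watching scenery there can produce depersonalization/derealization in average and high scorers, so any dampening could occur in both groups and partly cancel.

Take detachment and absorption ratings at entry, at six minutes and after the photographs. Expect some absorption from reading. It looks like the better control, but evidence is sparse, so examine your readers' detachment by trait level. If it grows, matching skin responses won't settle your question.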